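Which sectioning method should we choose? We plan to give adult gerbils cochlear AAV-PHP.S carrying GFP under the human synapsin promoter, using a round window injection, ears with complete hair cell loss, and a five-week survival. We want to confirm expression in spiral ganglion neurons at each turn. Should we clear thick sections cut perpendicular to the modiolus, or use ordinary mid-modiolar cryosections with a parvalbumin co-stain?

Best answer: Relying on a cell-type promoter in a specialised organ raises the question of what else might use it. Cells missed in its original validation can express the gene and have their contribution assigned to the target. In gerbils, this vector can label most inner hair cells after neonatal injection, and many after adult delivery. Sections about 220 µm thick, perpendicular to the modiolus, reveal that by displaying whole stretches of the hair cell row.

That problem requires hair cells, though, and your ears will have none. There is no row for the thicker sections to display, so the days of extra staining would add nothing you need. Use the mid-modiolar cryosections, which show the ganglion at each turn, and score GFP in the parvalbumin-positive neurons.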